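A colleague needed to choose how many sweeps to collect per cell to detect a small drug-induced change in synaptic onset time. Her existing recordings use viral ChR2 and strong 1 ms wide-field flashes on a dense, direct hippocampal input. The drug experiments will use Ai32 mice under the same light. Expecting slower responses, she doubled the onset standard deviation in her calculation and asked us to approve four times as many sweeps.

Inflating the standard deviation for a slower response is the usual precaution, but it confuses lateness with variability. Strong flashes should add a nearly constant delay in Ai32, leaving jitter similarly low. Her doubling needlessly quadruples the recording.

She should use n = (s/E)², where s is the viral single-sweep standard deviation and E is the desired standard error of mean onset. Mean latency does not enter, so the original sweep count should suffice. She needs fresh Ai32 baselines, and those can confirm s, since similar jitter is not established for every pathway.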